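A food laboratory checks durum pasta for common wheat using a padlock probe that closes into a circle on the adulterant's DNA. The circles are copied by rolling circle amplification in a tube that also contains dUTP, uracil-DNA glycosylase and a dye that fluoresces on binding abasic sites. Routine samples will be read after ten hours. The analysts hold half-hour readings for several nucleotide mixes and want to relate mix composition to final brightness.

The signal arises when uracil is incorporated, excised and replaced by dye. Let f = dUTP/(dUTP + dTTP), and let C(t) be the concentration of that pool consumed by time t. Sites amount to about fC(t). With total dye D and mean brightness per label b(f), fluorescence is at most roughly

F(t) = b(f) × min[fC(t), D].

Early on, C is small, so large f wins by supplying sites. Later, labels are capped by D: with 50 µM dye and 1 mM consumed, any f above 5% adds none. Meanwhile, crowding probably lowers b. Sparse labeling can therefore overtake dense labeling, which half-hour readings cannot reveal.

This model is unproven and does not locate the optimum. As provisional guides, expect high fractions to lead for some 100 minutes and fractions below about 2% to end brighter.

It follows that the quantity to maximize is the measured difference F(f) − F(0) at ten hours. Obtain it for 0.5, 1, 2, 10 and 100% with the pool size unchanged, extend downward if 0.5% wins, and replicate around the maximum.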